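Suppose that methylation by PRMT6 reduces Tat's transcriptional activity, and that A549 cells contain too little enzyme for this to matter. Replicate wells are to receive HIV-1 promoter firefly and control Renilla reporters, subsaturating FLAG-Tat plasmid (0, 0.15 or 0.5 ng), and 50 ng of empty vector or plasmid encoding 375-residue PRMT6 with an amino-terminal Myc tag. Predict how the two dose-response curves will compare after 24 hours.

The prediction depends first on whether the plasmid supplies working enzyme. An amino-terminal tag can disrupt a signal peptide or lipid attachment site, but PRMT6 is a soluble nuclear enzyme that relies on neither. The 375-residue protein is full length, and the short Myc tag lies outside its catalytic core. A549 cells supply S-adenosylmethionine, and low endogenous PRMT6 gives no reason to expect a missing cofactor. Activity would have to be largely lost to hide the effect, which is unlikely. FLAG likewise leaves Tat's target arginines in its basic region available.

The added DNA could compete for transfection reagent or transcription machinery, but 50 ng is modest and the empty vector matches that load. With at least a hundredfold excess of PRMT6 plasmid over Tat plasmid, most cells receiving Tat should also make the enzyme within 24 hours.

Finally, PRMT6 methylates histones and could shift Renilla or basal promoter output. Such a shift would have to rival the effect on Tat to obscure it, and the wells without Tat, together with raw Renilla counts, allow it to be recognised and accounted for.

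Under the stated assumptions, both curves should start at about the same baseline and rise with Tat dose, but the PRMT6 curve should rise less steeply, lying below the vector curve at 0.15 and 0.5 ng. Because Tat is subsaturating, spare activity should not mask the inhibition. Fold activation over each curve's own baseline should therefore be lower with PRMT6, by an amount the information given does not fix.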